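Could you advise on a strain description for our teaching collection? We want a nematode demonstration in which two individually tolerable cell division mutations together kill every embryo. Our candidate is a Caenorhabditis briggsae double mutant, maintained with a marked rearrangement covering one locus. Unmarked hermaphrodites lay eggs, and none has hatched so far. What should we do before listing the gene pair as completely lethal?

Most people would count more eggs, but those would share the same parental balancer, which can matter even after segregating away. In C. elegans, him-6 with mus-81 or slx-1 appears completely lethal through nT1, yet gives about 15–20% viability through the preferred balancer, hT2. Whether anything similar happens in your species needs testing.

Rebuild with another balancer, preferably over the other locus, or genotype offspring of unbalanced heterozygotes. Score hatching from first-generation homozygous mothers, and try propagating and genotyping any survivors. Meanwhile, list the zero as stock-specific, naming the rearrangement as a possible contributor.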